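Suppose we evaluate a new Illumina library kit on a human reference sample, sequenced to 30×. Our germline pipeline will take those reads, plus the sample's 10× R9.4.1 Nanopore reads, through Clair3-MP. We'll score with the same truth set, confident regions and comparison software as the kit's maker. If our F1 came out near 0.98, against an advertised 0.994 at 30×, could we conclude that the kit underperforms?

Best answer: Inconsistent scoring would be the first suspect for many, but you have matched the truth set, regions and software.

What remains is that you're judging one component by the output of a mixture. A sparse, noisy ingredient can drag a combined estimate below what the good ingredient would achieve, because it introduces conflict where there was none. The combined score is therefore no lower bound on the good ingredient's quality.

In your pipeline, Nanopore reads bring doubtful candidates and inconsistent indel lengths in repeats. They could depress F1 with a flawless Illumina library, and you would reject a good kit.

Adding 10× R9.4.1 to 30× Illumina can approximately triple the error, even when the caller was trained for it. That would account for your whole gap. Joint calling tends to help with shallow Illumina, or for SNPs and duplications once Nanopore nears 30×, and you have neither. Findings elsewhere are mixed, so verify the effect by calling the same Illumina reads alone, making sure your reference sample was excluded from model training. Score SNPs and indels separately. If Nanopore is responsible, accuracy should recover, most visibly for indels in homopolymers and tandem repeats. Judge the kit on that Illumina-only score.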